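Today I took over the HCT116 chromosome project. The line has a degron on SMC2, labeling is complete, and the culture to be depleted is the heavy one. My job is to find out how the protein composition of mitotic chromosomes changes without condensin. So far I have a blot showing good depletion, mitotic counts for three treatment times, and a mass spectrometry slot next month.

What matters most is where heavy meets light. If I pool cells, I am assuming that chromosomes without condensin survive purification normally. They may well break, leaving me about half as many and a false drop in everything on them. I cannot rely on H4 to undo that, since background may not shrink with chromosome yield.

So the cultures stay apart until the chromosomes are pure. I will use whichever treatment time keeps about 80% of cells in mitosis, order extra heavy medium, and pool three identical isolations per side. PicoGreen comes next, on the linear part of the standard curve and ahead of SDS. My smaller pool sets the DNA mass m, and each pool contributes m divided by its concentration.

My R is heavy/light. If every core histone is close to one, I will report log2(R_protein/R_H4), expecting SMC4 to drop with its partner. If not, I will repeat the DNA measurement and consider real histone loss.

I am extrapolating from chicken cells, so I will record DNA yield per mitotic cell and check the main changes under the microscope.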